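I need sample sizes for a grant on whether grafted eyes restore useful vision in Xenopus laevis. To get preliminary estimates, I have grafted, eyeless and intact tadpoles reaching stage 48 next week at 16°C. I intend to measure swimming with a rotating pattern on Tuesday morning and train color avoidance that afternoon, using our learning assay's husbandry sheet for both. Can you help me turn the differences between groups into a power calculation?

Ordinarily you would keep everyone well fed, run both assays and enter the observed proportions into a power calculator. The flaw is that satiated tadpoles often swim too little to show a direction. Observed following equals the scorable fraction times the following fraction among scorable animals, so halving the scorable fraction in all groups halves the gaps between them. You could budget for far too many animals, or dismiss a graft that works.

Split the assays across the week, and fast the animals for the first.

1. On Monday, finish feeding 24 hours before the pattern test. Rehouse all three groups in clean medium so there is nothing left to filter, and mark the tanks so nobody feeds them that evening or the next morning.
2. On Tuesday, load three to five animals per food-free 15 cm dish, over triangles moving near the edge at about 18 degrees per second.
3. Classify each after 15 minutes as clockwise, counterclockwise or other (motionless, colliding or crossing the middle). Switch direction, classify again 15 minutes later, and take the mean following fraction.
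4. Restore meals straight away and continue them until Thursday. This recovery interval is sensible but has not been tested.
5. On Thursday, feed immediately before avoidance training and keep food in the arenas, because hunger prevents learning.
6. Inspect the controls before calculating. Expect most intact animals to follow, and somewhat under half of eyeless ones to do so by chance. If intact animals score poorly, count the still ones and search for residual food.
7. Base the calculation on the grafted versus eyeless difference, allowing for its uncertainty and for animals sharing dishes.

These feeding practices come from experience, and the optimal fast is unknown. Try 24 hours on spare feeding tadpoles beforehand to confirm that most swim and stay in good condition.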